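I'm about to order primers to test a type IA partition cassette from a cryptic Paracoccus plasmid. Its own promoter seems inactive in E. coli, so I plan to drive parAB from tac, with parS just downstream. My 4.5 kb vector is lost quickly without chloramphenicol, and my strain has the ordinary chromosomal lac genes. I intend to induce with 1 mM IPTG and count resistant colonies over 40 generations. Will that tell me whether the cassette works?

A negative result would be ambiguous, because ParB can spread from parS and silence the genes that maintain so small a vector. I would make these changes.

1. Add lacIq to the plasmid and set a symmetric, high-affinity lac operator on each side of the tac-parAB-parS unit. Keep the origin, replication genes and marker beyond them. LacI sitting on those sites can obstruct ParB, but your chromosomal lacI is unlikely to make enough. Adding only the operators could leave you with the same false negative.
2. Use much less IPTG, since it also releases LacI from the barriers. Include an uninduced culture and titrate across 0.02–0.2 mM as a starting range. Full induction may erase the benefit.
3. Run empty and cassette vectors, each with and without lacIq, as three independent cultures without chloramphenicol. Plate nonselectively at 0, 20 and 40 generations, replica plate, and divide resistant colonies by the total.

Judge the cassette against the empty lacIq vector at the same IPTG concentration. Experience with this arrangement is limited, so keep all four constructs and check their copy numbers by qPCR.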